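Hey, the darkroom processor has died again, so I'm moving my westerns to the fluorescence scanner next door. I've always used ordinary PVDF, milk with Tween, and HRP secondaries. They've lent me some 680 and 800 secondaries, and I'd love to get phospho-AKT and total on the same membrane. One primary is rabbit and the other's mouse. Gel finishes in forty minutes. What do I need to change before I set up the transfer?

The one thing to change before transfer is the membrane. Borrow low-fluorescence PVDF or nitrocellulose, since ordinary PVDF can give high background, especially in the 700 channel. Wet PVDF in methanol as usual, but put nitrocellulose straight into transfer buffer. Keep your usual transfer settings, trim off the blue dye front, and label only in pencil, because the dye and many inks fluoresce.

Block for an hour in TBS with 5% BSA or next door's TBS-based blocker, leaving out Tween at this step to keep background down. Then incubate both primaries together overnight at 4 °C in blocker with 0.1% Tween, at your usual dilutions.

Check that the secondaries are anti-rabbit and anti-mouse in different colors. If they allow it, put phospho-AKT in the cleaner 800 channel and total in 680. Use each at about 1:15,000 for an hour in the dark, with 0.1% Tween and, for PVDF only, 0.01% SDS. Wash four times for five minutes in TBST, then rinse in plain TBS before scanning. Avoid any tray that has held Coomassie.

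If ordinary PVDF is all you can find, scan a wetted scrap now. If it's bright at 700, go ahead anyway, as total AKT is often strong enough to show above the background.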